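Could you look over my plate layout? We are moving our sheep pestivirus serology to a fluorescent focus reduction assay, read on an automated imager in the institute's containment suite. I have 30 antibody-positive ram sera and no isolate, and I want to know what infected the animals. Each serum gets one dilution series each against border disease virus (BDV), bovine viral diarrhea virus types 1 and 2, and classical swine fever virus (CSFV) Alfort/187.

Add genotype 2 CSFV before you run anything, preferably both Diepholz and Catalonia01, plus the CSFV-related ovine pestivirus if available. Antibodies to that sheep virus can neutralize genotype 2 strongly while ranking Alfort/187, a genotype 1 strain, below BDV. Your imager could count perfectly and still point to the wrong virus.

Titrate everything together to endpoint and compare each species' highest titer, requiring a fourfold lead. Accept BDV only if it beats genotype 2 as well. If genotype 2 wins, suspect the ovine virus and ask the veterinary authority to exclude CSFV.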